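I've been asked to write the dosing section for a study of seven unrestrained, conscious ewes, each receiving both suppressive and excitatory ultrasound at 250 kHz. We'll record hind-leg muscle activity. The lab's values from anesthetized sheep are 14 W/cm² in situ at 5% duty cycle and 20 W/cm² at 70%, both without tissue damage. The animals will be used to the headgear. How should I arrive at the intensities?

All my information concerns what tissue can withstand, and comes from subjects that couldn't behave. A limit found that way may be far from the limit of what an alert subject will ignore, since the second was never being measured.

If I copy these values, I risk recording the ewes' reactions to sonication. Those would mask suppression and could pass for excitation, misleading me in both arms.

In sheep, the awake limit is indeed usually lower. Most shake their heads or move abruptly at the anesthetized settings, acclimated or not, and the cause hasn't been identified.

I'll specify a procedure for each ewe, then, with the schemes tested separately. She gets about ten seconds of suppressive pulsing, or five excitatory bursts, and any reaction means a lower intensity and another test. I'll anticipate 25–40% of the starting values, around 5 W/cm², where suppression is still detectable. Assuming skull transmission of 0.26, that is about 19 W/cm² in free water. Her two final intensities will also apply to her off-target controls.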